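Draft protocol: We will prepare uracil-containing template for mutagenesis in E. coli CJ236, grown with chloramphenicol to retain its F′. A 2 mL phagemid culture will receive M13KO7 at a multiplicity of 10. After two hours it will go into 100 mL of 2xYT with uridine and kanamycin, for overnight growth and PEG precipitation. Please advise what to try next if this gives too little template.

Comments: Loss of the pilus needed for infection is the usual suspect, but you are selecting for the F′ that encodes it.

I would look at the fiftyfold expansion after infection. Whenever a small treated population is grown into a large one, the harvest depends on offspring continuing the work, and they may not. If that applies here, only 2 mL of cells would be supplying your template, and you might blame the construct for the shortage.

With M13KO7 in DH12S, yield can follow the number of cells originally infected, and dilution can leave nothing detectable despite ample helper. Fading production is a possible, unproven explanation. Reports from other labs are mixed, and some strains tolerate dilution well, so for CJ236 this is only a suspicion.

1. Infect small cultures at OD600 0.1 and 0.6, both at a multiplicity of 5. More helper is unlikely to help.
2. After two hours, dilute a portion of each fiftyfold, and add kanamycin to all four.
3. Next morning, digest particles from 1 mL of each with SDS and proteinase K, and compare them on a gel.
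4. If the dense, undiluted culture wins, grow the full 100 mL to 0.6 before infecting it.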